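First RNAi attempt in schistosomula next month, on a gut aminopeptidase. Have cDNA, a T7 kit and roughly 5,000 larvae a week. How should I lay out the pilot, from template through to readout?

I'd start with a simple soaking experiment, since gut genes tend to respond well and you avoid losing larvae to electroporation. Newly transformed S. mansoni larvae take up long dsRNA from the medium, probably by swallowing it, so a pulse often adds little. First confirm by qPCR that your target is expressed in cultured larvae at around day 7.

Choose two non-overlapping regions of 400 to 600 bp, and check them against the genome for matches of about 20 bases or more, particularly to other aminopeptidases. Amplify with T7 promoters on both primers and sequence the products. Transcribe for four hours to overnight, treat with DNase, anneal and purify, then check for a sharp band and freeze single-use aliquots. Make GFP or mCherry dsRNA as the negative control and cathepsin B as the positive.

Transform the cercariae mechanically, remove the tails on Percoll and wash thoroughly with antibiotics. Put about 500 larvae per well in 1 ml Basch medium with 5% serum at 37 °C and 5% CO2. Five conditions in duplicate (both target fragments, both controls and untreated) will use your 5,000, so drop the untreated wells if you run short. Add dsRNA at 30 µg/ml and leave it in, replacing it with any medium change. Harvest on day 7 and repeat with three independent batches, for which you'll need about 200 µg of each dsRNA.

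Wash the larvae well, homogenise in TRIzol, precipitate with glycogen because the pellets are tiny, and treat with DNase. Place the qPCR amplicon outside both dsRNA regions, or carryover can hide your knockdown. Use two reference genes and a no-RT control. A reduction of 70% or more with both fragments is a good result. Photograph the larvae before harvest, but don't be discouraged if they look normal, as related enzymes may compensate. An activity assay with a suitable fluorogenic substrate at 10 to 14 days is the natural follow-up.

If only cathepsin B drops, try a longer soak or 60 to 90 µg/ml, but no higher, as it can become toxic. Soaking alone isn't enough in every lab, so if nothing drops, try one square-wave pulse of 125 V for 20 ms in a 4 mm cuvette beside soak-only wells. Leave the dsRNA in afterwards, since rinsing can cost you most of the knockdown of a gut gene.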